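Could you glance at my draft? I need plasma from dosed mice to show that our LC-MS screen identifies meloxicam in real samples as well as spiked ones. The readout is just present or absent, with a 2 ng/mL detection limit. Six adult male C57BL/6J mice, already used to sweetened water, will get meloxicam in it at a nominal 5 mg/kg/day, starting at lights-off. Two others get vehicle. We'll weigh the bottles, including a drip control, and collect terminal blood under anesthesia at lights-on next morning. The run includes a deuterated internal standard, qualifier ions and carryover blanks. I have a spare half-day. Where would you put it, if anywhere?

A nominal 5 mg/kg/day gives a 25 g mouse about 125 micrograms of meloxicam daily. Dosing through water assumes that animals drink predictably, and it becomes unreliable when they are unwell, dislike the taste or must each receive an exact amount. Do any of those apply here? These mice already accept sweetened water, no surgery precedes dosing, and exposure covers the dark phase, when they do most of their drinking.

How far could intake fall before the answer changed? Doses of this size should give plasma concentrations in the hundreds of ng/mL or higher, since meloxicam is well absorbed and strongly bound to plasma proteins. Against a 2 ng/mL limit, even a mouse drinking a tenth of the expected amount should be comfortably positive. Modest losses from incomplete dissolution fit within the same margin, and the bottle weights, corrected for dripping, would reveal wholesale refusal.

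Could the drug disappear before collection? Mice clear meloxicam faster than people do, so human expectations about persistence would mislead. But the half-life is still measured in hours, and blood is taken just as the active period ends. A last drink several hours earlier would cost a severalfold drop, leaving ample signal. Reaching steady state is unnecessary for a present or absent call.

What about moving from spiked plasma to dosed plasma? Spiking works as a model when the added drug behaves like the circulating drug. Both bind to albumin, and ordinary organic extraction releases both. Dosed animals also contain metabolites, but the main oxidized products differ in mass from the parent, and the qualifier ions support its identity. Coping with those metabolites is part of what the experiment is meant to demonstrate. The deuterated standard would expose severe suppression, while the vehicle mice and carryover blanks cover the plausible false positives.

Six dosed animals and two controls cannot establish precise error rates, but they suffice to show identification in real samples. I would run the draft as written and keep the half-day for other work.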